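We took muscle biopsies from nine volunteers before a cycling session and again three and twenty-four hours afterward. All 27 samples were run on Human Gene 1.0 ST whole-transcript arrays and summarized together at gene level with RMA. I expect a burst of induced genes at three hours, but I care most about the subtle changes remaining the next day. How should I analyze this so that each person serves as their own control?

Use a model with terms for volunteer and time, but examine the matrix first. Pairing removes stable differences between people, while leaving any intensity-dependent distortion on individual arrays. Such distortion can survive RMA, and a response dominated by induction seems especially vulnerable. If it tracks time, it could supply most of your subtle hits. If it varies within a time point, it costs you power.

Start by graphing each contrast's mean log2 difference against average expression, with a lowess smoother. Next, build a reference r by averaging each gene over all arrays, omitting the top and bottom 25%. For every array x, graph M = x − r against A = (x + r)/2. Ordinary scatter plots can conceal the trouble. Clouds centered on zero throughout need no further work, but slopes, arches or S shapes call for these steps:

1. Set aside the control probe sets and count the remaining genes as N.
2. Rank genes within each array, and find the variance of each gene's rank over all 27 arrays. You want one shared set for every person and time.
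3. Remove the (N − 5000)/4 least stable genes. Repeat three more times, recalculating ranks and variances so that exercise-induced genes stop displacing their neighbors. You will have 5,000 left.
4. On each array, fit lowess to M against A with span 0.25, using these genes only. Including everything could subtract part of the exercise response.
5. See that the curve follows those points. Where coverage is patchy, raise the span toward 0.5 and inspect both ends.
6. Interpolate the curve at every gene's A, subtract it from x, and fit your paired model.

Look for level plots and reduced average replicate variance, and compare corrected with uncorrected hits. These checks matter because support comes from Affymetrix data with unknown truth and simulations built around this distortion. You also need many unresponsive genes from dim to bright. Uniform global shifts and gene-specific batch effects are beyond this correction.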